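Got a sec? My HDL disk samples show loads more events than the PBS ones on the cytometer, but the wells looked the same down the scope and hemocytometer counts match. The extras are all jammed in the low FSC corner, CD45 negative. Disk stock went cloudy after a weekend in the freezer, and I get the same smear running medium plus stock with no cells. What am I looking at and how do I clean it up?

You're almost certainly looking at aggregated disks. Freezing without cryoprotectant can fuse them into particles big enough to scatter light, whereas intact disks are too small to register. The cell-free smear confirms that the events aren't from your cells.

To clean up the data and the next run:

1. Gate existing files on CD45-positive cells, then scatter, singlets and viability, using the cell-free tube to check that the gate is empty. Recalculate any percentages based on total events. The corrected counts should agree with your hemocytometer.

2. Wash cells once or twice at 300 to 400 g for five minutes before acquisition, which should leave much of the lipid behind. Add counting beads after washing.

3. Raise the FSC threshold just enough to drop the smear, or trigger on CD45. Check that you keep small cells and any counting beads, and use the same settings for all samples. Run cleaner and water afterwards.

4. Replace the stock if you can. To salvage it, spin at about 15,000 g for ten minutes at 4 °C, take the clear liquid while avoiding any pellet or floating layer, and pass it through a low-binding 0.22 µm filter. Remeasure protein, and check by gel filtration or native PAGE that it still matches the original disks. If it stays cloudy or the peak has shifted substantially, remake it.

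5. Keep working stock at 4 °C for a week or two. For longer storage, snap-freeze single-use aliquots with about 10% sucrose and store at -80 °C, test-thawing one first and matching the sucrose in your controls.

The bigger catch is dosing. Any wells treated after the freeze may have received fewer intact disks than you intended, so repeat those with good stock before concluding that the disks have no effect. Keep a medium-plus-disks tube in every run as an early warning.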